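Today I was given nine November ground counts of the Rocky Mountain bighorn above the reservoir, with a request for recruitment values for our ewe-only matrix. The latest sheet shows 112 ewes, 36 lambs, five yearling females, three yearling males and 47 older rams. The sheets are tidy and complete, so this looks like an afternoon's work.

I cannot rely on 36/112. Those ewes probably include yearlings of both sexes, in a proportion that shifts each November, whatever the yearling columns say. Adding all recorded yearlings makes the mix-up irrelevant, giving R = 36/120 = 0.30.

Applied only to adults, that would shortchange recruitment. I need female lambs = 0.5 × R × (A + 2Y), with modeled adult females A and yearling females Y from the same November. The yearlings are not breeding. Counting them twice replaces the males in my denominator, assuming we encounter equal numbers of each sex.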